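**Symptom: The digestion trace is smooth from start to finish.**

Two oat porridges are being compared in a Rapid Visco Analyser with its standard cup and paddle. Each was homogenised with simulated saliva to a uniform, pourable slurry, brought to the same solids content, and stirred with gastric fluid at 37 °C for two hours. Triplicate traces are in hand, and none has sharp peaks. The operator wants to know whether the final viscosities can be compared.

**Assessment:** A smooth trace deserves suspicion when the sample enters as a chewed, cohesive bolus. Such a lump can circle with the paddle in a smooth cup without mixing. It calls for three thin vertical wall baffles that narrow the gap to about 1 mm, after which fragments tend to produce brief spikes as they catch.

These porridges were homogenised before loading. There is no lump to drag around, and the ordinary paddle is already stirring a uniform sample. A smooth curve is what you should expect.

**Action:** Keep the standard cup and paddle, and use the existing runs. Adding baffles would alter the calibrated geometry without solving any problem. Make the usual checks that speed, temperature, pH and sample volume matched and that replicates agree. Then compare final apparent viscosities, reporting the mean and spread for each porridge.

State that the values describe homogenised digests. They do not show how quickly a chewed mouthful would disintegrate, and viscosity alone does not predict glucose release.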